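Lipid-protein nanodisks are meant to carry signalling proteins to cultured cells. For unknown reasons, even empty disks can increase the numbers of mouse blood progenitors, so a comparison with buffer gives the cargo credit for its vehicle's work.

Similarly, restoring calcium to a transporter in charged lipid vesicles can revive uptake even when its calcium sensor is missing, probably because the membranes need divalent ions in low salt. In each case, the response survives removal of its supposed cause.

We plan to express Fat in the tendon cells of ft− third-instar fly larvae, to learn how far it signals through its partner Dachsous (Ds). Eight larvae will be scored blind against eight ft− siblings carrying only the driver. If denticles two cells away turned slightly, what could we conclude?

This comparison removes an entire agent, so its incidental effects will be mixed with its specific ones. The transgene matches the loaded disk or the calcium, and binding to Ds is just one thing it might do. We could conclude that expression alters distant denticles, but calling that propagation might exaggerate the range.

When Ds is driven in ft− larvae, distant rows shift, inexplicably, although signalling is impossible. Suspect the same of Fat, and test it by driving the identical construct in ds− larvae. Give these their own driver-only baseline, since the two mutants differ. Count a row as reached only if its change from baseline exceeds the control's and the intervening row responds.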